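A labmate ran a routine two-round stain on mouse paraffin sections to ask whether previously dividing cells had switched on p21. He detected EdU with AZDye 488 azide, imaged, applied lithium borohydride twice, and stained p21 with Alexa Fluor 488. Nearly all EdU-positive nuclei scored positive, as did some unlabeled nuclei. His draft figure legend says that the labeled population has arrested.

These images cannot support that legend. He would see much the same overlap if the labeled cells had no p21 at all, because their clicked dye is still fluorescing in the same channel. Two treatments are ample for Alexa Fluor 488 on an antibody, but leave EdU-bound AZDye 488 bright. The positive nuclei lacking EdU show that the antibody stains, without validating any double positive.

He should set the percentage aside and stain p21 in far red on an adjacent section. If he has only the green reagent, he should image p21 first, bleach with 1 mg/mL lithium borohydride for 15 minutes, confirm that the nuclei are dark, and click last. The reaction still works after bleaching.

How much EdU signal survives has not been quantified, so he should also repeat his original procedure with the p21 antibody omitted. The number of EdU nuclei passing his p21 threshold, divided by all EdU nuclei, estimates his false-positive rate. Until he restains, the cells' p21 status remains unknown.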